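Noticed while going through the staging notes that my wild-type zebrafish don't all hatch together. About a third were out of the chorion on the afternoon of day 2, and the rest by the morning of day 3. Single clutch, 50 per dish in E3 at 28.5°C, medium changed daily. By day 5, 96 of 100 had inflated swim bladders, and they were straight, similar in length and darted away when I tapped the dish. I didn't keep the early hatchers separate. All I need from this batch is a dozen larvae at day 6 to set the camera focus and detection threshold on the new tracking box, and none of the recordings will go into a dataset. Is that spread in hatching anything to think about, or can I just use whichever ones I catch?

That spread is normal, so use whichever ones you catch. Zebrafish at 28.5°C usually hatch between about 48 and 72 hours, even within one clutch, and they keep developing whether or not they have left the chorion. With 96% inflated swim bladders, straight bodies and good startle responses, you have a healthy batch, and there was no reason to separate the early hatchers.

For the setup on day 6:

1. Take a dozen that are swimming upright, using a wide-bore pipette. Pass over the four without inflated swim bladders, since they tend to lie on the bottom.
2. Use the plate, E3 volume, lighting and temperature planned for real runs, because these all affect the image or how much the larvae move. Clear any bubbles and allow 10 to 20 minutes for settling.
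3. Put larvae in both central and corner wells, and focus on the fish at their swimming depth.
4. Set the threshold so that a motionless larva at the wall is still detected while an empty, E3-filled well gives no signal. If you will use light and dark periods, check it in both.

Save a short clip along with the settings, so you can adjust the threshold later without needing more fish.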